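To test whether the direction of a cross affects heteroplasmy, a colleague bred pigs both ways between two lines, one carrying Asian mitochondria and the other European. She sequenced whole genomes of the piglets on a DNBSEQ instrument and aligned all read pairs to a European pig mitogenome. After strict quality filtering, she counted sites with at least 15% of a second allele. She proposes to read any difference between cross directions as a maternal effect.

Reciprocal crossing balances autosomal ancestry, but piglets inherit their dam's mitochondria. Cross direction therefore coincides exactly with distance from her reference. Expect piglets with Asian mitochondria to score higher for technical reasons, even with deep coverage and strict filters.

She should confirm lineages with a coding-region tree, discarding no piglets yet, and choose a complete, sound reference near the root of each lineage. Next she should map every piglet to both separately with identical settings, and compare mixed and missing coding counts between references by a rank test within each lineage. Each lineage faring worse on the other's reference signals bias. The size of the effect in her pipeline is unknown, and this will reveal it.

Above all, the crosses must be compared using each piglet's own maternal reference, allowing for litter. Outlier limits come afterward, at the upper quartile plus 1.5 interquartile ranges, set per lineage if distributions differ. She should report results with and without outliers, remembering that nuclear copies or contamination may explain remaining calls.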